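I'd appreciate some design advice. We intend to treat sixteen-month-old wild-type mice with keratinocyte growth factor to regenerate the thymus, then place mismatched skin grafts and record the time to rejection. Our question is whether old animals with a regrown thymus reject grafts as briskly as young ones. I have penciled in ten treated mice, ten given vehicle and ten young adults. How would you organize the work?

Find out whether treatment reliably produces a regrown thymus before you settle on ten. With inducible β5t-driven Myc in aging mice, roughly two-thirds stay at aged-control size, and pooling them with responders blurs the benefit. Your growth factor may behave differently, so measure its own response rate.

Start with ungrafted treated and vehicle mice. At the interval you plan for grafting, measure thymic volume by ultrasound, then harvest and count the cells. A reasonable working definition of regrowth is a count above 1.5 times the vehicle mean. Choose the volume that best identifies those animals and check its error rate.

If almost every treated mouse regrows, keep your three groups. If only some do, divide ten by the responding fraction to get the minimum number to treat. A rate of one-half, for example, would mean twenty. Regrowth would not be randomized, so its link to rejection could partly reflect other differences between mice. In that event, scan everyone before surgery and compare enlarged treated, unenlarged treated, vehicle and young animals as separate groups.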